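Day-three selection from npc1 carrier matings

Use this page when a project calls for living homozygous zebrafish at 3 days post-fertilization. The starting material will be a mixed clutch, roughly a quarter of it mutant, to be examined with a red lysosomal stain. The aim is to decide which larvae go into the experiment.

1. Stain for 1 hour in darkness with LysoTracker Red, 1:1000 in egg water, to label acidic organelles.
2. Rinse three times, but do not score yet, because freshly stained mutants look much like their siblings.
3. Wait 2 hours in dye-free egg water. This step supplies the contrast: as established for the hg37 allele, mutant olfactory placodes stay bright while sibling placodes do not.
4. Anesthetize, view under fluorescence, and keep the larvae with strongly red placodes, since nearly all of these are mutants.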